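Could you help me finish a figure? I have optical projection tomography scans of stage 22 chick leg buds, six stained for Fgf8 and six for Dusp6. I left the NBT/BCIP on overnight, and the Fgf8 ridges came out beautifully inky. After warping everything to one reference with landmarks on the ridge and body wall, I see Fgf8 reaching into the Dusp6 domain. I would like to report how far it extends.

Those inky ridges are also your landmarks, and the precipitate blocks the autofluorescence needed to locate them. This sends mapped ridge signal into the mesenchyme, so the extension is probably false.

Stain fresh embryos for Fgf8 with a peroxidase-linked antibody and fluorescent tyramide, omitting glutaraldehyde. Refit the warp on the visible ridge, and gauge the remaining error with markers known to occupy separate, adjoining tissues. The overlap should shrink, but warped scans still cannot resolve that boundary. Report an extension only if double-labelled sections show one.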